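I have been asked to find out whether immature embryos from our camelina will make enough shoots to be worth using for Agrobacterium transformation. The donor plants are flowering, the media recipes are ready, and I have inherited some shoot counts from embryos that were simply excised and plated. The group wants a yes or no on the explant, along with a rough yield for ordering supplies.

Above all, I need to prick and really inoculate the same embryos, then grow them without selection. My instinct was to trim the inherited counts for infection damage, but that could point the wrong way. Inoculation can be neutral on intact camelina embryos and still lift pricked ones to over twice their yield. Untreated counts might be about fivefold too low.

I will give three dishes of 20 the full treatment, with three to five hypocotyl pricks, immediate inoculation and 48 hours of dark co-cultivation at 21°C. Matching sets will be untreated, pricked only and inoculated only. Everything then gets 150 mg/L Timentin and no hygromycin. At week ten, I will divide each dish's adventitious shoots by 20.

The effect is only thinly documented, and handling could be responsible, so I also want a pricked, mock-inoculated set.

My verdict will come from the combined treatment, and supplies will follow from that yield times our embryo number. I must not pass this off as a forecast of transgenic plants.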